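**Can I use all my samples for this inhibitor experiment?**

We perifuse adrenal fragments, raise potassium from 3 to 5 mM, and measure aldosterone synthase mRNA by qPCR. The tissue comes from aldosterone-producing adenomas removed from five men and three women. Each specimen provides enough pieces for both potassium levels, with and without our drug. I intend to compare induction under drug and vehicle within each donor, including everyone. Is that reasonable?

**Best answer:** Yes, include everyone. Sex becomes a reason to restrict this assay when the tissue is isolated mouse adrenal, where females roughly double the transcript and males, on limited evidence, show no rise for a drug to block. Your specimens are human adenomas, and those from men can respond to 5 mM potassium, so that restriction does not carry over.

Go ahead with your paired comparison. Calculate each donor's reference-normalized induction under vehicle and under drug, confirm the vehicle response as you normally would, and test the within-donor differences.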